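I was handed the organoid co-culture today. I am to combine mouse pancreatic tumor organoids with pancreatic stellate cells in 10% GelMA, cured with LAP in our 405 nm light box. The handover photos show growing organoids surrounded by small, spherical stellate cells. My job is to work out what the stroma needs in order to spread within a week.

Before changing the matrix, I need a live/dead stain. Healthy organoids don't reassure me, because curing that they tolerate can kill stellate cells, probably through radicals. Those spheres may be dead.

Putting antioxidant in the gel could spoil setting. Instead, I'll incubate just the stellate cells in 5 mM N-acetylcysteine for two hours at 37 °C, rinse three times with PBS, then harvest and embed straight away. I expect only partial rescue, so I'll keep untreated controls and look at both survival and branching networks on day 7.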